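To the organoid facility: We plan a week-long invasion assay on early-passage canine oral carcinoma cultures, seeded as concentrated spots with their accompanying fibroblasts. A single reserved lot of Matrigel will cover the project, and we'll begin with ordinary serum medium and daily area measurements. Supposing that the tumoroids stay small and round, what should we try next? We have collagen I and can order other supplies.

Lot variation is what most users would blame for inconsistent growth, but your single reserved lot removes that variable.

Bear in mind that any change to the scaffold is offered to every cell type in it. Fibres intended as tracks for one population can serve as ropes for another, and enough pulling will collapse a small gel.

Collagen would be the natural next step, and your fibroblasts could use it in just that way. Human head and neck cultures tend to ruin such gels after roughly five days, probably through fibroblast activation and traction. I can only suspect this for dog cells, but you would risk losing the final measurements or reading shrinkage as weak invasion.

Change the medium first, and keep collagen out of the assay gel. Stay with pure Matrigel at 4 mg/mL. Collect medium from your fibroblasts at 80–90% confluence, spin and filter it, and combine it 1:1 with complete Endothelial Cell Growth Medium 2. This promotes invasion in the human cultures. To see whether it transfers, follow untreated canine spots for all seven days, looking for invasive projections while the gel edge stays put.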